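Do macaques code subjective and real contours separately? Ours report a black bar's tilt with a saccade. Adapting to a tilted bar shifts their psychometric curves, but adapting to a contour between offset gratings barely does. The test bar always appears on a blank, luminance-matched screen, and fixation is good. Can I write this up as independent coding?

Your gratings vanish when the test appears, so the surround changes along with the contour type. That alone can weaken a tilt aftereffect, however well luminance is matched. Before claiming independence, draw the bar over unbroken lines with the gratings' orientation, width, spacing and luminance, placed midway between the adapting lines. In each monkey, compare that shift with those on a blank screen and on short orthogonal lines, subtracting each display's own unadapted baseline. Support comes from a few human observers, so let this comparison tell you whether macaques behave likewise.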